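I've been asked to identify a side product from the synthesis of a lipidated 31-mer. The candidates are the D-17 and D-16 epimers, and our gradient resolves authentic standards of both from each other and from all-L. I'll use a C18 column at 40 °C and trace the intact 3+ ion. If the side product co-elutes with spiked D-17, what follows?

Following just one charge state to distinguish stereoisomers sounds like a familiar trap, in which a strong signal carries no site information. In HCD mapping, fragments of 3+ can fail to show a central D-residue that fragments of 4+ expose. Although that failure is unexplained, it requires the location to be read from fragmentation.

Nothing is fragmented in my assay. The column distinguishes the candidates before they are ionised, and the spectrometer merely records when they arrive. Every charge state of a compound has the same retention time.

I'll keep the 3+ trace. A single enlarged peak on spiking would identify D-17 as the match between these two candidates.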